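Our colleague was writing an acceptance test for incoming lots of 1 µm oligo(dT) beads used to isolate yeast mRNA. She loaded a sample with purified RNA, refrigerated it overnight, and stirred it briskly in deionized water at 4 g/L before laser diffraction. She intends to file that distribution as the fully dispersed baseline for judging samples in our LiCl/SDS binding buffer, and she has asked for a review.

The water sample cannot be assumed to represent single beads. Low salt ought to strengthen charge repulsion, but RNA-loaded beads can cluster in water within minutes, even with hard stirring. At her concentration, expect a diameter several times the nominal one. In Tris with 0.5 M LiCl and 1% SDS, dispersed beads stay around 1.1 µm. Her baseline could therefore let a badly clumped lot pass.

She should rebuild the test as follows.

1. Suspend loaded beads in the actual binding buffer, starting at the highest working concentration, where clustering is fastest. Plain carboxyl beads are no substitute, because they stay single in water and conceal the effect.
2. Calibrate a sonication probe from the warming of water, using P/V = ρ·cp·ΔT/Δt, where ρ is density and cp is specific heat capacity. A rise of about 0.7 K per minute corresponds to 50 kW/m³.
3. Sonicate before every run, starting with one minute at about 50 kW/m³ for 0.4 L. Overnight refrigeration can produce clusters even in binding buffer, as can freezing or drying. Freeze-dried material may need ten seconds at about 1,350 kW/m³ in 15 mL.
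4. Measure at once and every five minutes while stirring. Accept the baseline only when it is stable and microscopy shows single beads.
5. If acceptance includes magnetic capture, keep sizing the feed, because clusters both lower turbidity and are caught more readily. Sonicate again if size rises.
6. Check binding capacity afterwards. It should survive the mild treatment, but the effects of stronger sonication and drying are unknown. Check RNA integrity too if the RNA will be used.

The guidance rests on one bead type with purified RNA, so she should examine yeast lysate and dilute wash and elution buffers separately. The roles of RNA and SDS are inferred, and unloaded oligo(dT) beads and detergent-free buffer would test them.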